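Dear student,

When does finding nothing mean that nothing was there? Consider two proteins that cling by opposite charges. On a sizing column, salt weakens their hold and the flow draws them apart, so the experimenter decides that they never bind.

Or consider a kinase enzyme stalled on its target. Collecting the pair on beads probably strips out the ADP that kept it stalled, and the regulators that normally help to release it then seem needless. Both investigators risk crediting nature with a change made at the bench. This brings me to your plan.

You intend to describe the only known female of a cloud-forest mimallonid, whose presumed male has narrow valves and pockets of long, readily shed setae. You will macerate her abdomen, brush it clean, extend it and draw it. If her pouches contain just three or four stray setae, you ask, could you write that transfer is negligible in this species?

You too would be judging a fragile association after disturbing it. Her pouches and their setae are the two partners, and extension is the column. It can force out most of the load, so a few strays might be the remains of a packed pouch. The evidence for this is slender, but you could not exclude it. And while the biochemists can lower the salt or restore ADP, you have no way to start again.

Before you pick up the brush, photograph the macerated terminalia retracted and submerged, from both surfaces, well enough to publish. Extend slowly, saving the contents by side, and photograph again. Compare those setae with his and with her own. If extension changes anything, publish both states, and confine your claim to what this female held.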